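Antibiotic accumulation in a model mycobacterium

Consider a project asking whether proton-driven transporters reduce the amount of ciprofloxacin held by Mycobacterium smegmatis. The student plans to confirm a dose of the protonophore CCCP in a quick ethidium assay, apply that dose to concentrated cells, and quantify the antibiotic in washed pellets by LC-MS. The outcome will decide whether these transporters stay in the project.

An unchanged antibiotic level would not justify removing them. In M. abscessus, a CCCP dose that raises ethidium can leave linezolid unchanged, although depleting a protein from a proton-driven family raises it. That is reason to check other species and drugs.

Divide one culture and measure both compounds, with and without CCCP, using the antibiotic assay's density, medium and duration. Should ethidium fail to respond, try fewer cells or a CCCP titration.

Genetics offers a workable test of each candidate. Deplete it by inducible CRISPR interference for 18–24 hours, with uninduced and non-targeting controls. Normalize the LC-MS signals to an internal standard, then divide the pellet signal by the product of initial medium signal and optical density. Compare depleted with undepleted cells, both live and fixed. An increase confined to live cells suggests efflux, whereas an increase in both suggests leakiness. Finally, see whether a guide-resistant operon lowers the drug again while a predicted inactive version does not. Such rescue supports a role in limiting accumulation without proving transport.

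The student should record a flat result as "no detectable CCCP effect" and keep the transporters under study.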